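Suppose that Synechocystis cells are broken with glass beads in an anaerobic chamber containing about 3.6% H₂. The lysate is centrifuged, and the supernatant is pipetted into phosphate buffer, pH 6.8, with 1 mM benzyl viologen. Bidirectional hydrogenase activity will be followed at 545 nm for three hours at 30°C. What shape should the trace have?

Centrifugation removes debris, so everything soluble enters the assay with the enzyme. Whenever a sample brings its surroundings into a sensitive reaction, they may suppress the signal. DNA extracted from cat faeces, for example, can carry enough PCR inhibitors to conceal intestinal parasites.

Here the passengers are probably small inhibitors or residual oxygen, and the error is downward. Its size is a particular fact about these extracts: expect roughly half the attainable maximal rate, and a plateau after about 30 minutes. A reader trusting the chamber would wrongly describe a feeble, short-lived enzyme.

Anoxic handling alone may not keep hydrogenase active in cleared extract. Inside the chamber, equilibrate a 5 mL desalting column with 25 mL of anoxic buffer, load 0.5 mL of supernatant, and elute the protein in about 2.5 mL. Dilute to 0.5 mg/mL, adding fresh reduced glutathione to 2.5 mM, because activity still fades after desalting alone. With both steps, expect the trace to be climbing beyond two hours, at a little over half its steepest slope.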